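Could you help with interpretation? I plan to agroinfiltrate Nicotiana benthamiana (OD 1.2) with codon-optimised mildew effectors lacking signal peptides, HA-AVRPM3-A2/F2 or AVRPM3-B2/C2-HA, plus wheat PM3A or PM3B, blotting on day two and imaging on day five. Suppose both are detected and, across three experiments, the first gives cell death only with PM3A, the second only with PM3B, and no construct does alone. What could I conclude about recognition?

I'll trace each effector from its construct to the dead patch of leaf. Agrobacterium delivers the gene, the plant translates it, and without a signal peptide the protein stays inside the cell, where PM3 receptors operate. The day-two blot shows that it accumulates.

My first question is whether the HA tag could misfold such a small protein or cover its recognition surface. That would matter if an effector failed with both receptors, but each tagged protein triggers death with one, so enough reaches a recognisable form. To create this pattern artificially, the two tags would each have to hide recognition by just one receptor, in opposite directions. That seems unlikely, particularly as the pattern matches the expected pairings.

Next the signal passes through the receptor, where poor expression could produce a false negative. However, each receptor responds to one effector, so both constructs work. Finally, could the death come from bacterial load, effector toxicity or receptor autoactivity? The single constructs give none, and the mismatched pairs carry a comparable bacterial load without dying, so none of these explains the result.

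I would conclude that recognition is specific and reciprocal: PM3A recognises AVRPM3-A2/F2 and PM3B recognises AVRPM3-B2/C2, with no detectable cross-recognition under these conditions. Recognition tolerates the tags in these positions and needs neither the signal peptides nor any additional wheat or mildew protein in this host. The experiment does not show whether the binding is direct, or measure resistance in wheat.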